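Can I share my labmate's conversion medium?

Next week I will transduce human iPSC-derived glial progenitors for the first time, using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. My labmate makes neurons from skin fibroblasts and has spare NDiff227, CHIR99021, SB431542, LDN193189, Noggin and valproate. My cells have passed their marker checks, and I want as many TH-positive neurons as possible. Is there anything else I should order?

Order Neurobasal and B27, and skip all five additives. Fibroblasts benefit from CHIR99021, but it lowers TH yield from glial progenitors, and NDiff227 also serves them poorly. Borrowing that recipe could cost you about nine-tenths of your TH neurons while TAU staining looks normal.

Give 2 µg/mL doxycycline continuously from the day after transduction. On day 3, replace the glial medium with B27/Neurobasal plus GDNF, NT-3, LM22A-4 and dibutyryl-cAMP. Replication is limited, so keep a few wells in the borrowed medium and compare TH counts on day 14.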